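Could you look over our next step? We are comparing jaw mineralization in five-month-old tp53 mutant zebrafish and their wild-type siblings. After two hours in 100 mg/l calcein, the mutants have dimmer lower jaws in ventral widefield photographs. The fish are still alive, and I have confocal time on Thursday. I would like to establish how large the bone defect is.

First establish whether the difference lies in bone. Losing p53 reduces breeding tubercles, skin spikes whose dead keratinized tips take up calcein, so normal bone could look undermineralized in your photographs. Those tips also lose their label within a day when shed and restain 7–14 days later.

On Thursday, restain and scan from the skin into the dentary at fixed settings, using reflection to find the surface. Identify the hollow cones in orthogonal slices, mask the epidermis before projecting, and compare the same bone region across genotypes. Confirm any remaining deficit by micro-CT.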